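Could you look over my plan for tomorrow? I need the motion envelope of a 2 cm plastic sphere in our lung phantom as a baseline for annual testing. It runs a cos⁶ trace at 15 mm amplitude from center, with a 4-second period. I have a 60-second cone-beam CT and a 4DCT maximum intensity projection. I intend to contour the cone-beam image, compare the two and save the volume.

Go ahead. Motion like yours is a problem on scans lasting about 6 seconds, where too few angles capture the inhale positions and the contour collapses to roughly the sphere at exhale. Your acquisition spans fifteen breaths, so the whole path is seen from many directions. Use a −600 HU threshold, trim artifacts in a fixed lung window, and match the images on the phantom's static body. Both volumes should approach the geometric sweep of 13.6 cc and agree within roughly 1 cc. If they do, save your baseline.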